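A reference that shifts with the condition under study can conceal an effect or invent one.

Prolonged treatment with certain inhibitors of the enzyme AKT can lower its abundance, for unknown reasons. Phosphorylated AKT, expressed as a share of the total, then rises further than the phosphorylated form itself does.

Similarly, yeast DNA repair is scored against colonies from a control plasmid. Controls carrying chromosome-end repeats can fail in one helicase mutant, probably because they are poorly established or maintained. A depressed count flatters the mutant's repair.

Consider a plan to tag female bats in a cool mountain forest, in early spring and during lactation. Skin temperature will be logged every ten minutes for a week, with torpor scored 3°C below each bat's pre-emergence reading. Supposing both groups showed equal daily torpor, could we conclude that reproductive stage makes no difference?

Here too the benchmark comes from the affected subject, so it can move with the effect. Like total AKT or the control count, the evening reading can sink in one group. Spring females are especially liable, and their lowered cutoffs would hide torpor. The equality could therefore be false.

At cool sites, bats can stay cold for days and even at emergence, so the mode is no safer. Rescore using each bat's 80th percentile of all readings minus 3°C, a workable though unvalidated rule. Plot that percentile on every trace, and confirm that it lies among warm readings before comparing groups.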